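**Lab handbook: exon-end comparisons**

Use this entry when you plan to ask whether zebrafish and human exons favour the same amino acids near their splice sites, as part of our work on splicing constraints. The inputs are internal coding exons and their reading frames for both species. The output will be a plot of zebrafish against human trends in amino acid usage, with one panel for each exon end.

1. Work directly from the exons. Predicted enhancer lists can conflict with boundary trends and complicate species comparisons, but this analysis uses none.
2. Trim to whole codons and halve each exon, so nothing counts twice.
3. Split leucine, arginine and serine into twofold and fourfold blocks, because the blocks differ in base composition.
4. At each end, rank-correlate each group's proportional usage with distance over codons 2 to 34. Negative values show boundary preference.
5. Plot the 23 paired values and report their correlation as the measure of similarity between species.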